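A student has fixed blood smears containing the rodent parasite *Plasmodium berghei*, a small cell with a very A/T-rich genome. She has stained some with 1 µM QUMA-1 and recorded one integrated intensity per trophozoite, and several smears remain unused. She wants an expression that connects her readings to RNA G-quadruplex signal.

Begin with the sources of light. A reading is I = B + R + D + N, where B is background, R is dye on RNA, D is dye on DNA and N is nonspecific staining. Equating I − B with R requires D to be negligible.

That assumption works in human cells but appears to fail in fixed *P. falciparum*, where much of the signal is nuclear and DNase-sensitive, possibly because telomeres outshine sparse RNA quadruplexes. The evidence is thin, and *P. berghei* may or may not behave alike, so she must measure D.

To isolate a term, remove it. Give permeabilised smears DNase (about 0.12 U/µl), RNases A and T1, both treatments, or buffer for one hour at 37°C. Then stain, adding DAPI to verify DNA loss. With complete digestion, trophozoite means give:

R ≈ I(buffer) − I(RNase)

D ≈ I(buffer) − I(DNase)

N ≈ I(both) − I(unstained)

Dividing each by I(buffer) − I(unstained) gives its rough share. Only R, which should also survive DNase, represents candidate RNA quadruplexes. Background subtraction alone overshoots it by D + N.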